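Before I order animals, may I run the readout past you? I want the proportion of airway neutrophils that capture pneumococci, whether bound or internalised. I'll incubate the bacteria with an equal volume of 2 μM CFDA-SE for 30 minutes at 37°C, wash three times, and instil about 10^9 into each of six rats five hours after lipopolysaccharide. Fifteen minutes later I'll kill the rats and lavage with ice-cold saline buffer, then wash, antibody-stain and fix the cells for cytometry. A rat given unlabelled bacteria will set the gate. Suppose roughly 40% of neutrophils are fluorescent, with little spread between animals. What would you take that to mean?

If that 40% turned out to be wrong despite a clean gate, I would look for something the unlabelled rat cannot show. My first thought is dye passing from bacteria to bystander neutrophils. But the label is only 1 μM after mixing, it is washed three times, and the retained dye is largely coupled to bacterial protein. Leaked, hydrolysed dye enters cells poorly, so I would expect at most a faint general shift, too little to create a bright 40%.

My second thought is capture after lavage, when free bacteria and neutrophils share a tube. Cold largely stops ingestion, though some attachment remains possible. To account for much of the signal, those new contacts would have to survive repeated washing. Dilution, cold and the poor adhesion of encapsulated pneumococci all count against that, compared with fifteen warm minutes at high density in an inflamed airway. Adding labelled bacteria to cold lavage from the control rat would measure this contribution.

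I would take the result to mean that roughly 40% of lavage-recoverable neutrophils had captured pneumococci by fifteen minutes at this dose. Since you want bound and internalised organisms together, you need no quenching step, and the readout suits your question.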